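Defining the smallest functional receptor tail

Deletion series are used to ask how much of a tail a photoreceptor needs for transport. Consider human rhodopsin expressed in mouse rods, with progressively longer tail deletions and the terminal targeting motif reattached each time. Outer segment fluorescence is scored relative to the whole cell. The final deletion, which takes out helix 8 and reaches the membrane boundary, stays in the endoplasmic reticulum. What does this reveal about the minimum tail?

Although helix 8 seems essential, the last deletion changes two things: it removes that structure and strips the transmembrane helix of its neighboring positive charge. Restoring the entire region reverses both and cannot separate them.

Instead, return just the native lysine to the shortest construct. Test it beside the original, together with motif-free copies of each. If export requires lysine and motif together, helix 8 is dispensable for at least some exit. Expect incomplete recovery. The anchoring explanation remains an inference, so include a neutral replacement to check whether spacing accounts for the effect.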